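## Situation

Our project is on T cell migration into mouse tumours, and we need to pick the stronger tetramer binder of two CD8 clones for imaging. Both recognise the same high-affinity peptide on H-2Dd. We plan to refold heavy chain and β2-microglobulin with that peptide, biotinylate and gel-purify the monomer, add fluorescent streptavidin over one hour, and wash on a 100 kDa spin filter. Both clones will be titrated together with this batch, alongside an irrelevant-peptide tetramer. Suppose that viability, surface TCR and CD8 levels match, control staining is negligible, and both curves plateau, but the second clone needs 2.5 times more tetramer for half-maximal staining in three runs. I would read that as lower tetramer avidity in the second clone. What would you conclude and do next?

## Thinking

The claim under examination is that a 2.5-fold shift in half-maximal staining reflects lower tetramer avidity in the second clone. It would fail if some other difference between the clones, or between their treatments, could shift the curve.

Reagent quality is the first candidate. Incomplete biotinylation or assembly could lower the effective valency, and a 100 kDa filter would not remove every partial complex. However, both clones receive the same batch together, so an error in active concentration affects both equally. Valency could influence the size of the gap, but is unlikely to reverse the order. Peptide loss during washing is likewise shared, and is improbable with a high-affinity peptide.

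Binding outside the TCR is the second candidate. H-2Dd is a known ligand for certain Ly49 receptors, which some CD8 T cells express, so one clone could gain staining unrelated to its antigen specificity. That binding depends little on peptide identity and should appear with the irrelevant-peptide tetramer, taken here to be on the same allele. Negligible control staining argues against it.

The cells themselves supply the remaining candidates. Unequal death, TCR abundance and CD8 abundance are excluded by the matching measurements. Both curves plateau, so the midpoints are not extrapolated, and three concordant runs make a pipetting accident unlikely. Depletion of tetramer should be similar with comparable cell inputs and receptor numbers. The clones could still differ in TCR clustering, CD8 engagement or surface glycosylation, but these are contributors to cellular tetramer avidity and do not compete with that reading. They would matter for a claim about monomeric TCR affinity, which is not being made. Nor does the selection require that stronger binding predict better tumour entry, since the stated criterion is binding itself.

No alternative survives well enough to justify another control. It can be concluded with good confidence that the second clone has lower avidity for this tetramer under these staining conditions. The first clone should be selected and taken forward to imaging.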